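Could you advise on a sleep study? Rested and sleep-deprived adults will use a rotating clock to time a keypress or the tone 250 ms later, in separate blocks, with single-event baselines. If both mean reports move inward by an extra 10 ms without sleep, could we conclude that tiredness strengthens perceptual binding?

Each mean would speak for many trials that needn't be alike, and such summaries conceal drastic changes in a few members. Drug suspensions, for instance, can keep a steady average particle size while growing sparse, large needles.

Your needles would be trials on which someone reports the wrong event. These move each mean inward by roughly the error rate times the delay, even with separate blocks. Mistakes on an extra 4% of trials would supply your 10 ms with perception unchanged.

Corrected means can't distinguish this from binding. Keep every trial, and fit each person with a mixture of their two baseline distributions, leaving the false-report rate free. Compare it by AIC with null and causal-inference models, then report the sleep effect with and without people best fitted by false reporting.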